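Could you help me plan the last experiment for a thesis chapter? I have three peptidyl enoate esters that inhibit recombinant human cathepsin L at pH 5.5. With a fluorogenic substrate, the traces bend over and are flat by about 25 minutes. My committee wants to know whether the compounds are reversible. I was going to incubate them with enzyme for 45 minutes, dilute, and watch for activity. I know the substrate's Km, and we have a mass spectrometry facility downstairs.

The main change I would make is to use two incubation times, one much longer than you planned. Your traces flatten once the enzyme is occupied, but an enoate may need hours more to attach permanently. At 45 minutes, much of it could still come off.

Mix 100 nM enzyme with 500 nM inhibitor, and hold samples for 1 hour and 12 hours. For each duration, also prepare a vehicle control, a known reversible inhibitor and a known irreversible one. Cathepsin L can lose a third or more of its activity overnight, so comparison with fresh enzyme would overstate inactivation.

Dilute each sample 100-fold into substrate at roughly five times Km. Fit curved traces of product against time to

P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k,

where vᵢ is the starting rate, vₛ the final rate and k the recovery rate constant. Then calculate R = vₛ/v(control), using the vehicle sample of the same age.

If R is negligible both times, report irreversibility on that timescale. If it drops towards zero overnight, provisionally report slow irreversible inactivation. Only a substantial, stable R supports reversibility over the period tested, and recovery at 1 hour alone leaves the question open. Should R still be dropping, add time points. Assuming first-order loss, the slope of ln R against incubation time estimates the wait.

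A reversible aldehyde can also give very low recovery, so inspect your traces for upward bending. Then remove free inhibitor and take samples downstairs for native mass spectrometry. An adduct that withstands high collision energy supports permanent attachment. This check is worthwhile because the slow final step is otherwise inferred, and incomplete initial binding can also raise early recovery.

Twelve hours is a lightly tested starting point, so confirm that your enzyme and esters last that long. State the incubation times in your chapter, and repeat the work for any other cathepsin.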